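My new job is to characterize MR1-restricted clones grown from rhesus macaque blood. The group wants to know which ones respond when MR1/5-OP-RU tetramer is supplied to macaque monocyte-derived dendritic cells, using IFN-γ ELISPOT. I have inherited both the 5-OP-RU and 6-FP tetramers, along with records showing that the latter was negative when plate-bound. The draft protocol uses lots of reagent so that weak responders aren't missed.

I should validate 6-FP at every dose with the dendritic cells included. Plate-bound testing leaves out uptake, and concentrated 6-FP tetramer can stimulate in coculture, so a supposed weak responder might not be responding to 5-OP-RU at all. That warning comes from one clone and may not hold in macaques. For each of mine, I'll run matched tetramer dilutions from 0.01 pM to the protocol's dose, watching for a late rise above reagent-free coculture. I'll score responses where 6-FP stays at background and 5-OP-RU is clear but below its plateau.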